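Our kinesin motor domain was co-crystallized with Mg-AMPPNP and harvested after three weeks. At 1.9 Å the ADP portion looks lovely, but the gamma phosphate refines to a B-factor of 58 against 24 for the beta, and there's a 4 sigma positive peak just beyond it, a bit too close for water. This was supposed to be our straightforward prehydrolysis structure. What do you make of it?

My best bet is partial hydrolysis, leaving a mixture of AMPPNP and cleaved nucleotide, with your peak marking retained phosphate. Kinesins can slowly cleave AMPPNP, and three weeks is ample. The product, ADP-NH2, looks just like ADP at 1.9 Å.

Omit the gamma phosphate and nearby waters, then inspect the map. A peak roughly 2.5 to 3 Å from the gamma phosphorus, opposite the bridging nitrogen, would fit released phosphate. Model intact and cleaved states as alternatives with grouped occupancies summing to one, starting at 50:50 with B-factors near the beta value. Let free phosphate drop lower if needed, since it can escape. Comparable B-factors and a flat difference map would support this.

If you need a reference for the cleaved state, age sister crystals without fresh AMPPNP until omit maps show no intact nucleotide. Phosphate formed in place may keep its inverted pose, with the new oxygen on the attack axis, whereas soaked product may sit differently and miss your peak. Kinesin may not hold it that long, so collect several ages.

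If phosphate won't refine, try a partial water present only in the cleaved state, which removes the clash. ADP carried through purification could give the same picture. A second gamma conformation is less likely, and requires the peak to lie about 3 Å from the beta phosphorus. LC-MS of washed crystals and your stock can distinguish cleavage from carryover.

For a clean prehydrolysis structure, remove ADP with apyrase, repurify, add fresh 2 to 5 mM Mg-AMPPNP and seed so you can freeze within a day or two. If cleavage persists, try ADP with beryllium fluoride or a switch II glutamate to alanine mutant.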